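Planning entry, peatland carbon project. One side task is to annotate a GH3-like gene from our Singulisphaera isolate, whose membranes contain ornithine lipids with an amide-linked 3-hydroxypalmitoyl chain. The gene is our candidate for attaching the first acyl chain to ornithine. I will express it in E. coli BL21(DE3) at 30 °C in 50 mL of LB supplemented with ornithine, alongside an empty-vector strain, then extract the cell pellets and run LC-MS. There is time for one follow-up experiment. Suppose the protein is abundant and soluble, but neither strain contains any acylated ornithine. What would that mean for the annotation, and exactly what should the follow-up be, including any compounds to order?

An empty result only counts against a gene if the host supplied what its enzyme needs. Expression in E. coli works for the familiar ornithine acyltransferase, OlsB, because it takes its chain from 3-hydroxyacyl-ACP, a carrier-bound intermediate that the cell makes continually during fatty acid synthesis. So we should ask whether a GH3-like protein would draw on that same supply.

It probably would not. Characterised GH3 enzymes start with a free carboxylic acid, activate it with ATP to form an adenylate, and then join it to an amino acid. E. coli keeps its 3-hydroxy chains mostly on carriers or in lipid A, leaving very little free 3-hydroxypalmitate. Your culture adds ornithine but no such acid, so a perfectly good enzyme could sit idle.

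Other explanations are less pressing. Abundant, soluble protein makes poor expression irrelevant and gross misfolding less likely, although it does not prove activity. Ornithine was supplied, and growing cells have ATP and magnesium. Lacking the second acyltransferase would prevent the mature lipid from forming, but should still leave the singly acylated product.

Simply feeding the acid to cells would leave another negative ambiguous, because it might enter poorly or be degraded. In a lysate, the acid only has to pass from a detergent micelle into the enzyme's pocket, where its carboxyl group attacks ATP. The 3-hydroxyl takes no part in forming that bond, so plain palmitate could react too. Whether the hydroxyl helps or hinders depends on a pocket you know nothing about.

Your native lipid makes the hydroxy acid look the safe choice, and reasoning gives no warning that it might be a poor one. Yet when tried, it can give a very weak signal with such an enzyme while unsubstituted chains work well. That observation rests on little evidence, so let a pair of reactions show which yours prefers.

The negative would leave the annotation open, possibly reflecting a shortage of free fatty acid. Order palmitic acid as well as 3-hydroxypalmitic acid, plus Triton X-100, L-ornithine, ATP and magnesium chloride. Sonicate each acid separately in Triton, then add lysate, 1 mM ornithine, 5 mM ATP and 10 mM MgCl2. After an hour at pH 8 and 30 °C, extract the lipids and seek m/z 371.327 and 387.322 respectively in positive mode, against empty-vector lysate.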